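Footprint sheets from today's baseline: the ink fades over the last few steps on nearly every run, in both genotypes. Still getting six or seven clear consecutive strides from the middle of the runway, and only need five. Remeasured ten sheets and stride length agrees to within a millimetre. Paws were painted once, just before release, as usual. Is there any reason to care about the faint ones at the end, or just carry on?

Just carry on. The paws are simply running out of ink, which is normal after a single coat, and it is happening in both genotypes. You have more clear consecutive strides than you need, and agreement within a millimetre is good for a stride that is typically around 6 to 7 cm in an adult mouse.

The last few steps are usually excluded anyway, because mice change pace as they approach the goal box, just as they accelerate over the first few. The middle of the runway is the part you want. There is no need to repeat today's runs, and I wouldn't add more ink, since overloaded paws smear the early prints and make them harder to measure.

Do write down how you choose the five strides, so that later sessions are scored in the same way. For example, skip the first two strides, then take the first five consecutive clear ones in which the mouse walks straight without stopping. Measure from the same landmark each time, such as the centre of the main pad, and keep the scorer blind to genotype. Avoid taking toe spread or print area from the faint prints, because those depend on ink coverage much more than stride length does.

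The fading would only matter if it began to leave you with fewer than five usable strides, which could happen later if affected mice hesitate and the ink dries before they get going. Glance at each sheet before putting the mouse away, and if it falls short, give the animal a few minutes' rest, repaint and rerun it on fresh paper. Since this is your baseline, note the ink and paper you used so that you can match them next time, and scan the sheets with a ruler in view once they are dry.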